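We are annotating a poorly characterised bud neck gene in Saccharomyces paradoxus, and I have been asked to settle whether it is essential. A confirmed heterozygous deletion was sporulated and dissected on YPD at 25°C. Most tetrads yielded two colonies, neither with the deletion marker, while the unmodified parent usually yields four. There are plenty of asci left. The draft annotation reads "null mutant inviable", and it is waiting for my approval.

So far I only know that the mutant fails on YPD at 25°C. Rich medium isn't always the gentlest choice. In S. cerevisiae W303, hof1Δ spores die under those conditions, although most grow on synthetic glucose medium at the same temperature. That is one gene in one background, with no known mechanism, so I have to test whether ours behaves similarly.

I'll divide tetrads from this sporulation between YPD and nonselective synthetic complete glucose plates, incubating each medium at 25°C and at something cooler, say 20°C. I'll look over days four to seven, waiting longer if colonies are still emerging. For each condition, I'll score the marker and calculate recovery as mutant colonies divided by wild-type colonies. Full recovery gives about one.

If mutants appear, the condition with the best ratio becomes my condition for patching and growing stocks, and I'll freeze several ordinary-looking isolates early, before suppressors can take over. If none appear, I'll record the deletion as inviable on the media and at the temperatures tested.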